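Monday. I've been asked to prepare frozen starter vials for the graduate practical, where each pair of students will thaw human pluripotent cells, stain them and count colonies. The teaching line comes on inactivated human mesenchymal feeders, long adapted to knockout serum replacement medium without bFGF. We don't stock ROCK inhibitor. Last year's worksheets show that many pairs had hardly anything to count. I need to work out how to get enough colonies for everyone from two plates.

The natural first move is to freeze generous collagenase chunks and put bFGF in the students' medium. With these feeders, though, I could lose colonies both ways. Fully dissociated cells tend to give more colonies after freezing here, perhaps because there are so many more units to take hold, and bFGF inhibits their recovery.

So I'll rinse in PBS, warm with Accutase at 37°C until the colonies loosen, and pipette to single cells. Then I'll dilute, strain, count, pellet for five minutes at 200 × g and do our normal DMSO freeze, one well to a vial. The class gets fresh mesenchymal feeders and bFGF-free medium for every feed.

I can't budget on a particular improvement, as the backing for this is modest. I'll rehearse with matched chunk and single-cell vials, seeding three wells from each at one sixth of a vial apiece. Six times the mean day-12 count of undifferentiated, alkaline phosphatase-positive colonies gives my yield per vial. I'll also book marker staining and karyotyping in case dissociation favors abnormal cells.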